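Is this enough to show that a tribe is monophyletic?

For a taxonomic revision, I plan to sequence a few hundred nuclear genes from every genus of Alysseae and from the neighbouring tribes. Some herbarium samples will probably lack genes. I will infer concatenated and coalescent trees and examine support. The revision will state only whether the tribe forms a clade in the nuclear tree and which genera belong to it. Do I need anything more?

Best answer: Your plan is enough for that claim.

A well-supported tree does need extra work when someone reads ages from it. In one plant family, treePL dating with a lone fossil can put the same genome's crown about 15–20 million years earlier or later depending on how the reads are analysed, with little change to the backbone. That is why a dating paper should repeat its estimate under several sample filters and examine alignment and dating settings.

Your conclusion, however, concerns only which genera group together. No age enters it, so re-dating could tell you nothing about it.

Follow normal systematic practice. Root the trees with suitable outgroups, include the type genus, and look at support for the branch uniting the tribe. Check that the concatenated and coalescent trees agree, see how many informative gene trees contain the clade, and verify the voucher of any sample that lands somewhere surprising. If both trees recover the tribe with good support, report it as monophyletic in the nuclear tree and write the revision.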